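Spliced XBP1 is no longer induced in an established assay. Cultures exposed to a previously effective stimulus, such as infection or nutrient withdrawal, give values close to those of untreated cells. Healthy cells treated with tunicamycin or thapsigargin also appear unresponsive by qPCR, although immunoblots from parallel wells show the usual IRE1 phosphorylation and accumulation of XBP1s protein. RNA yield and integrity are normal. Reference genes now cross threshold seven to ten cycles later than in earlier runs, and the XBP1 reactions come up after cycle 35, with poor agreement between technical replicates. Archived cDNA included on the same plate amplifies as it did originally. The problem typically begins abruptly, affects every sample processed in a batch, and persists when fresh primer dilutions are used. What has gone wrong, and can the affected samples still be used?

Reverse transcription has most likely failed. A delay of seven to ten cycles in the reference genes means roughly 100 to 1,000 times less amplifiable cDNA, which pushes XBP1 to the detection limit and obscures any induction. The immunoblots show that the cells respond, and the archived cDNA clears the primers, qPCR mix and instrument. The samples should be recoverable from the remaining RNA.

The likeliest cause is an inactive enzyme or a faulty reaction mix, such as one missing primers or dNTPs. Next comes an altered cycler programme, followed by carryover of guanidine, phenol or ethanol from extraction. If RNA quality was measured before DNase treatment, that step is also suspect, because residual DNase or heating with magnesium can destroy cDNA or RNA, respectively. Check what changed when the first batch failed.

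To separate these, reverse transcribe one affected RNA and one previously successful RNA with both the current reagents and a fresh kit, using equal input (typically 500 ng in 20 µl) and a verified programme. Include a tenfold dilution of the affected RNA and controls without enzyme. If only the fresh kit works, replace the old reagents. If both now work, suspect the earlier setup or programme, and if neither works, try another heat block. If only the affected RNA fails, the preparation is responsible. Dilution should cost about 3.3 cycles, so a much smaller delay indicates inhibition, which column cleanup or reprecipitation usually fixes. Otherwise, recheck RNA concentration and integrity after DNase treatment.

Discard the affected cDNA and its results, since normalisation cannot rescue measurements this close to the limit. Remake cDNA from the stored RNA, and accept it once reference genes return to within a cycle or two of their usual values and the positive controls show induction. Where no RNA remains, the immunoblots still stand, but transcript measurements need a repeat experiment. Including an aliquot of known good RNA in every reverse transcription batch will catch a recurrence.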